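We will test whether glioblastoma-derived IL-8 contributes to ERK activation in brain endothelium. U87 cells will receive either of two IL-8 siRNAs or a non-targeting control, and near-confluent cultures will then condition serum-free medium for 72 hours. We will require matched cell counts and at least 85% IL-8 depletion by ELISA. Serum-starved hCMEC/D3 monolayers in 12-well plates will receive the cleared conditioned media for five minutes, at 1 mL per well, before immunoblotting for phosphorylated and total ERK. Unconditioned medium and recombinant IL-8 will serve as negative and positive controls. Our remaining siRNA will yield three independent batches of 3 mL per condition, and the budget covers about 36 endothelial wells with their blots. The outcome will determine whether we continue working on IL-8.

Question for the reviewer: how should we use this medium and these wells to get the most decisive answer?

Medium left on near-confluent U87 cells for 72 hours will contain much more than IL-8, probably including VEGF and other ERK activators. Applied undiluted, that mixture could push phosphorylation to its ceiling. U87 cells also secrete IL-8 abundantly, so the 15% left after an acceptable knockdown might still be an active dose. Either effect could make control and knockdown blots look identical even though IL-8 contributes, and you would drop the project on a false negative. Recombinant IL-8 shows that the cells can respond, but does not reveal this saturation.

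The siRNAs could alter other secreted factors or slow growth, but two independent sequences and matched counts cover those risks reasonably well. Changing the medium can itself activate ERK within five minutes, which your unconditioned control captures. That control does not reproduce the acidity and nutrient loss of spent medium, although these should be similar across cultures with matched counts and will diminish on dilution.

Saturation is therefore the main unaddressed risk. Running undiluted triplicates would consume all 3 mL and leave nothing with which to investigate a null result. Your independent batches already supply the replication, so the wells are better spent on concentration.

I recommend testing all three conditioned media undiluted, diluted fivefold and diluted twenty-fivefold in unconditioned medium, with one well each per batch. This takes nine wells and about 1.25 mL of each medium. Add two unconditioned wells to anchor the baseline and one recombinant IL-8 well, giving one plate per batch and 36 wells overall. Keep the blot signals within the linear detection range, and compare conditions within each batch.

Continue with IL-8 if both siRNAs consistently lower the ratio of phosphorylated to total ERK, even if they do so only after dilution. If neither does where the control response is clearly between baseline and maximum, and recombinant IL-8 works, a large contribution is unlikely and stopping is reasonable. I cannot tell whether your undiluted medium will saturate, but I am confident that this design makes a negative result more trustworthy.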